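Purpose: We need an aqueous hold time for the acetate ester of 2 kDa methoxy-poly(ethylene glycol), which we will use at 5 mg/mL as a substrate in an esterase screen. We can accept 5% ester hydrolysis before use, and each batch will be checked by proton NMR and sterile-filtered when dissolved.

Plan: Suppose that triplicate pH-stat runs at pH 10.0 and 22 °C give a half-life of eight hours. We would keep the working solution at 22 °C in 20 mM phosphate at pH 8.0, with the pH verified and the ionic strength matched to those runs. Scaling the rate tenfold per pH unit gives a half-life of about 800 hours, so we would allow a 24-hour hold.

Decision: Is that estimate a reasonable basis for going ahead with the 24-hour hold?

With a half-life of 800 hours, we would lose about 2.1% of the ester in 24 hours and reach our 5% limit at about 59 hours. The true rate could therefore be nearly two and a half times our estimate before the hold became unacceptable. What matters is whether anything at pH 8.0 could use up that margin.

Tenfold scaling assumes that attack by hydroxide dominates at both pH values. It fails when another pathway, hidden at pH 10.0, takes over as hydroxide falls. Our compound is an ordinary acetate of a primary alcohol, though, with a poor leaving group and no neighbouring amine or carboxylate to assist cleavage. Its uncatalysed reaction with water should take years at room temperature, and acid catalysis is negligible at pH 8.0. The ether oxygens make the ester somewhat more reactive, but that effect is already included in the measured half-life.

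Phosphate is absent from a typical pH-stat run and can catalyse ester hydrolysis. However, that mainly matters for activated esters, such as nitrophenyl acetate, or for concentrated buffers. At 20 mM, it would have to contribute more than hydroxide does to push us past the limit, which is very unlikely with this leaving group.

Nor should the conditions drift. Our solution contains about 2.5 mM ester, so the expected hydrolysis releases only about 50 µM acid. The buffer will absorb that, and any slight fall in pH would slow the reaction. Temperature and ionic strength match the kinetic runs, and we are verifying the pH. The polymer is freely soluble at this concentration, so we have no reason to expect aggregation to change the kinetics. Sterile filtration deals with microbial growth as a source of esterases, while the NMR check would reveal a batch that was substantially hydrolysed at the outset.

Provided the runs give the eight-hour half-life we have supposed, we can be confident that the estimate is a reasonable basis for the decision. We expect roughly 2% hydrolysis and should go ahead with the 24-hour hold as planned.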